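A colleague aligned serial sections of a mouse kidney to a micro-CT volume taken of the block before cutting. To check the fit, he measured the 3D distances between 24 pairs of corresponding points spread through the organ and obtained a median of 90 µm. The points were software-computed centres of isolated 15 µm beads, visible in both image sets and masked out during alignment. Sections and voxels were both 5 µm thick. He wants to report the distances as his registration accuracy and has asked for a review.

Distances like these come from locating the same object in two images, carrying one position through the estimated mapping, and measuring how far it lands from the other. They therefore contain both alignment error and any error in locating the object.

The second contribution becomes a problem when a person judges anatomical landmarks by eye. She may consistently pick the wrong spot or section, and her error can exceed the software's. Separating the two then calls for a simulated stack with known transforms, processed by both the person and the algorithm.

Here the points are computed bead centres. Each bead is the same physical object in both images, and its position is uncertain by roughly a voxel, far below 90 µm. Because the beads were masked, they are also independent of the fit. There is no annotator to calibrate.

He should go ahead. For each section position p and CT position q, he should calculate |T(p) − q| in micrometres, where T is the estimated mapping, and report the median and spread as target registration error.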